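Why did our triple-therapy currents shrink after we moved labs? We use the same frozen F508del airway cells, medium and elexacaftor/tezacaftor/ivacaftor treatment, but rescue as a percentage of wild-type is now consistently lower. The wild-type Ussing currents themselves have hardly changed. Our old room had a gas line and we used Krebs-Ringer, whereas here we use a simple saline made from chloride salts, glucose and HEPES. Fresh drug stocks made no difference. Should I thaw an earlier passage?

Compare the phosphate content of the two recipes before you thaw anything. Krebs-Ringer normally includes it, and your new saline has none. Leaving it out depresses corrector-rescued F508del current with little or no effect on wild-type, which would lower your percentage in just this way. Using the same culture medium is no safeguard, because phosphate has to be present during the recording.

You can get a first answer today. Mount a treated insert in the new saline, stimulate it, and add pH-matched phosphate apically to about 3.6 mM. If this is the cause, current should start climbing within a couple of minutes. Give it about ten, then add CFTRinh-172 to make sure the gain is CFTR and not simply phosphate transport.

For a lasting fix, do the following.

1. Supply both sides with 2.4 mM KH₂PO₄ and 1.24 mM K₂HPO₄, and subtract their 4.9 mM potassium from your KCl. Keep the calcium stock separate, titrate to pH 7.4 at 37°C once everything is combined, and inspect for precipitate.
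2. Leave sodium in the apical solution, or the benefit disappears. Sodium gluconate is suitable for a chloride gradient, and amiloride will deal with sodium absorption.
3. Give treated, vehicle and wild-type cultures identical baths. Quantify the CFTRinh-172-sensitive current, I, since triple therapy produces considerable current ahead of forskolin. Report 100 × I(treated)/I(wild-type) together with the vehicle result.
4. Test sister inserts in HEPES saline with and without phosphate, keeping potassium, chloride and pH fixed. Look for I(with)/I(without) above one in treated cells and around one in wild-type. This also separates phosphate from any change in bicarbonate that came with the move.

Don't skip that last comparison. Support for the effect is limited, and neither the transporter nor the ideal concentration is established. Keep your recent data separate, labeled as phosphate-free and probably low, and repeat the key measurements. There is no dependable conversion factor between the two sets.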